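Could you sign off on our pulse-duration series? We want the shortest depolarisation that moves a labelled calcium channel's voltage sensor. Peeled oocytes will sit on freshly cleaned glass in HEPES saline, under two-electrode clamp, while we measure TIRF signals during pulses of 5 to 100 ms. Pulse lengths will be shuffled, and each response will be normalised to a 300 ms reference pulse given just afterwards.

Most people would ask about bleaching, but shuffling and adjacent references take care of that.

What concerns me is sending brief commands to a region with poor electrical access. A capacitance behind a high resistance acts as a low-pass filter: long pulses get through, while short ones arrive rounded and shrunken.

Your oocytes will seal onto the glass and create that resistance under the very membrane you image. The reference will have time to charge it, but a 5 ms pulse may deliver less than half its amplitude, however square the electrode record looks. You would overestimate how long the sensor needs.

Add one preparation step first, to support the membrane on a hydrated polymer that carries current yet is thin enough for TIRF. Use polyethylenimine of molecular weight around 750,000. Cationic as it is, it acts as a cushion, whereas an antistick layer of albumin offers only nanometres of clearance. Leave about 8.6 mg/mL in your saline on the clean glass for 30 minutes, rinse extensively, and keep the chamber filled.

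Measure the underside's step response with di-8-ANEPPS, with bare glass for comparison. Run the series once the dye signal levels off well inside your shortest pulse, adjusting the coating or reducing the contact area if it doesn't.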